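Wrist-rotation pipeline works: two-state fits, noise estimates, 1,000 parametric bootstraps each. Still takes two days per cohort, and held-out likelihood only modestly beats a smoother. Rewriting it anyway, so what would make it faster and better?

I'd compile the likelihood, cut most of the bootstrapping, pool across participants and check the noise model. Expect a large speed gain but a smaller predictive one, since motor noise limits how far any model can beat a smoother.

1. Profile one fit first. If the trial loop dominates, write the Kalman likelihood in Numba, JAX or C++. With scalar observations it needs no matrix inversion. Optimize directly with L-BFGS, ideally using automatic gradients, especially if you currently use EM.

2. Make refits cheap. Use 10 to 20 starts for the original fit, then start each bootstrap from that solution, checking a subset against full restarts. Parallelize across fits with one BLAS thread per worker. About 200 replicates suffice for standard errors, so save 1,000 for final percentile intervals.

3. Constrain the parameters. Use logits for rates and logs for noise, and order the states so that the slow one retains more and learns less. This prevents label swapping.

4. Pool information. A hierarchical model in Stan or NumPyro, with states integrated out by the filter, stabilizes individual estimates and replaces the bootstrap. I'd choose it for group comparisons or individual differences, and keep separate fits if you need immediate results per person.

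5. Check that the comparison is fair. A two-sided smoother sees future trials, so compare both methods on one-step-ahead predictions, and score reversals, breaks and error clamps separately where you have them.

6. Add structure only where residuals call for it. Direction-dependent bias and fast-state planning variance of s² + κ²(fast state)² are sensible first candidates. In reaching, that noise appears to grow with the fast state, so holding it constant inflates execution noise and understates planning noise, which your bootstraps won't reveal. Check this for the wrist by tracking lag-one autocovariance of residuals from the noise-free trajectory in roughly 21-trial windows, averaged across people. After a step, extra planning noise persists and raises it, while extra execution noise provokes corrections and lowers it. Keep a single-state model as a benchmark.

Before rewriting, simulate from your fitted model on your actual schedule and run both methods. If the true model also barely beats the smoother, you're near that model's ceiling. If parameters recover poorly, change the next experiment by adding a brief reversal followed by error clamps. Keep those simulations as regression tests for the new code.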